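A hasty reader, seeing RNA recovered with a protein despite the strong detergent Empigen, would conclude that the two touch directly. But the exon junction complex clamps shut around RNA, and the whole assembly withstands washing, including members that are attached only through their neighbours.

Alkali, similarly, separates DNA strands and so seems to preclude sequencing preparations that need them paired. Cleaned alkaline extracts of tuberculosis cultures can nevertheless sequence well, by an unknown mechanism. In each case, the treatment's reputation overstates what it removes.

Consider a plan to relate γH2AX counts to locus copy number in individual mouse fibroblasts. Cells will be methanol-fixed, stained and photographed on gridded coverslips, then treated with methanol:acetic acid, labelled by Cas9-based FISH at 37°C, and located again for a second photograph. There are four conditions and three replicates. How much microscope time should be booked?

The double imaging assumes that an intervening treatment erases the first signal, although anchored signals often persist. Acid here occupies the place of detergent or alkali, and deposited antibody that of the surviving material. The booking may thus be twice what is needed. No molecular clamp is known for these antibodies, however, so only a pilot can justify shortening it.

In human U2OS cells, methanol:acetic acid applied first largely destroys histone staining, whereas completed staining can survive it uncrosslinked, keeping its focus counts while often losing contrast. Experience varies between laboratories, and survival in mouse fibroblasts is only a suspicion.

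Stain a mildly and a heavily damaged sample with both antibodies, and count foci. Recount after 20 minutes in 1:1 methanol:acetic acid at −20°C, and again after FISH. If counts hold, book one imaging pass for about 600 cells, or 50 per condition per replicate, setting thresholds on fully processed material. If they fall, retain both passes.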